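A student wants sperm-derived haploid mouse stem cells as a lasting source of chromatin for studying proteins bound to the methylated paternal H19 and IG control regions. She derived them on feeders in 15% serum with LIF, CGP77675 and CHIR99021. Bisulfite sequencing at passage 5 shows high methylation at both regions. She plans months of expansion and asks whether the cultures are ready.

**What would a quick approval get wrong?** It would assume that early methylation lasts. In serum, both regions gradually lose it despite these inhibitors.

**Should she have omitted serum altogether?** No. Outgrowths started serum-free fail to passage.

**What schedule should she follow?** She should keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating onward, changing from serum to serum-free N2B27 after one or two passages. Existing cultures should move now. Because few lines have been tested this way, she should resequence both regions before harvesting.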